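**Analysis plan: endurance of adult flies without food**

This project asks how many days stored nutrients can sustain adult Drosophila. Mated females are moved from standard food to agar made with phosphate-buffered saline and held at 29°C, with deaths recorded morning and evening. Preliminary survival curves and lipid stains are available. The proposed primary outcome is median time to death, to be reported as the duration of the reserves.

The saline agar withholds trace metals as well as calories and supplies mostly sodium chloride. Flies on it can die early, so the proposed outcome may understate reserve duration by days. We will instead estimate median survival on the holidic diet's buffer, salts and trace metals in 2% agar, omitting all other ingredients and allowing roughly ten days for the last deaths. Because evidence is sparse, saline and water agar arms will run concurrently. We will infer exhaustion only if triglyceride and glycogen are depleted near death, and report each medium separately.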